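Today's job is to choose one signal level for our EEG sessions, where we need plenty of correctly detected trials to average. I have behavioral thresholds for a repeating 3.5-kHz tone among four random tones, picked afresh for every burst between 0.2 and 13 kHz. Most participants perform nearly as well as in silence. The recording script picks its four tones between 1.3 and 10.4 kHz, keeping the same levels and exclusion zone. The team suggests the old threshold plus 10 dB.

The recording script keeps every masker tone within a three-octave span surrounding the signal. That can destroy the easy segregation our participants enjoyed, producing as much masking as tones inside the exclusion zone would. Energy arithmetic allows a few decibels, but I should budget about 20, so the suggested level could leave us averaging very few hits. Since that allowance is only a rough guide, I will start staircases high enough to accommodate it, measure each participant with the actual recording masker, and choose the EEG level from those thresholds.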